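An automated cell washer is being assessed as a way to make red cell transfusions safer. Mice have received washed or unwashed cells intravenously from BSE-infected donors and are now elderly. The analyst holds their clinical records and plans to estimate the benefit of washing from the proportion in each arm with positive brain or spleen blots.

Let p be the infection probability and d the fraction of infections that blots detect. Positives occur at rate pd, so the observed risk ratio equals the true ratio multiplied by d(washed)/d(unwashed). That factor need not equal one, because blood composition affects how often disease is spinal-only or lacks detectable abnormal prion protein. Washing's effect is unknown, so raise d in both arms. Immunostain three cord levels in every mouse, including healthy survivors, against aged controls. Compute 1 − p(washed)/p(unwashed) counting blot positives, then adding specific deposits, then unexplained signs or lesions. Shrinking benefit suggests hidden transmission.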